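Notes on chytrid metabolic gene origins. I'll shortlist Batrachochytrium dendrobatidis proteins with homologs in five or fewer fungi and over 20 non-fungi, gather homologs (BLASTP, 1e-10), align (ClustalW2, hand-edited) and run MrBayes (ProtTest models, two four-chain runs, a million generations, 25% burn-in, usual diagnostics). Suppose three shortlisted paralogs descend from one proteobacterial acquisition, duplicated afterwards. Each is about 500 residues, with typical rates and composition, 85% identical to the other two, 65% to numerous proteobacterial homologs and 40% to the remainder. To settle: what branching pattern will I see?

Progressive alignment and standard amino acid models were built around families of readily alignable proteins. They assume that columns are homologous, composition is broadly similar across lineages, and repeated substitutions haven't erased the history. Your proteins fit those conditions well: they offer about 500 residues, ordinary rates and composition, and 65–85% identity across the relationships that matter.

Could the tree-building method itself push the fungal sequences towards bacteria? That happens chiefly when long branches or shared compositional bias overwhelm a weak signal. Here each paralog differs from its siblings at roughly 75 positions, from the proteobacterial homologs at 175, and from the remainder at 300. Identity isn't phylogeny, but with typical rates those are large margins, and numerous proteobacterial sequences help break up long branches. Alignment errors among the 40% matches might disturb deep nodes, but are unlikely to move your three proteins. Maximum likelihood should recover the same main grouping.

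You should see the three chytrid paralogs forming their own clade, with posterior probability near 1, attached by a single stem within the proteobacterial part of the tree, with the more distant homologs outside. Inside that clade, two paralogs will be sisters and the third will branch first, reflecting two duplications after one acquisition. Their equal identities don't tell you which pair, and that node may be unresolved if the duplications were close together. The exact bacterial sister group may also be uncertain, and the trio could sit beside the sampled proteobacteria if the donor lineage lies outside them.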